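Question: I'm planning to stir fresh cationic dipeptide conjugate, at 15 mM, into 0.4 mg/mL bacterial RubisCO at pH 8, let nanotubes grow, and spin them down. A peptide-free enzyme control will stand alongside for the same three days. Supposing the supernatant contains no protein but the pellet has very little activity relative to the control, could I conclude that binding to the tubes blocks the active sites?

Best answer: Many would worry about the enzyme decaying over three days, but your matched control accounts for that. The difficulty is that you apply two treatments at once: contact with a structure, and contact with the loose molecules from which it grows. These can affect a protein quite differently, and an endpoint assay charges all the damage to whichever you had in mind.

So no, you couldn't. Monomers of these conjugates inhibit RubisCO, though nobody knows exactly how, while isolated tubes hardly affect it. That is also why aged powder, already partly tubes, sometimes works better. Poor access to active sites may contribute, but you could be blaming the surface for what the monomer did.

To test the surface, sonicate your 15 mM peptide briefly without enzyme and give it three days at room temperature. Pellet it (about 400,000 g, one hour, 4 °C), discard the monomer with the supernatant and resuspend in fresh buffer. Then bind RubisCO for 16–20 hours at 4 °C, pellet again and assay.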